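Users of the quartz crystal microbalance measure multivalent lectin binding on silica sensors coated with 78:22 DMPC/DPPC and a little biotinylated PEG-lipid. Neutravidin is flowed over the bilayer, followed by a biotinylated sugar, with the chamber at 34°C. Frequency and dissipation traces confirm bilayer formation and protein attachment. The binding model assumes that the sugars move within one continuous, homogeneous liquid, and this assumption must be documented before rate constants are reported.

Most people would first look up the mixture's melting range and perhaps confirm that a bleached spot refills. Neither suffices here. Coupling neutravidin can apparently produce gel domains a few hundred nanometres wide or smaller in lipid that would otherwise be just melted. Fluorescence still looks even, and anchors still pass between them.

1. Make companion bilayers on smooth silica from the sensor mixture, nearby ratios and pure DMPC, which provides the fluid benchmark. Use the same anchor percentage and temperature, and verify similar coverage with labelled neutravidin, so that loading differences do not masquerade as phase differences.

2. Examine the sensor mixture by atomic force microscopy at 34°C, in fields about 3 µm wide. Introduce neutravidin into the liquid cell at the assay loading, allow about an hour, and examine it again. Keep this step even if you drop others, because it shows directly what coupling changes.

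3. Give each coated companion a short, uniform circular bleach. Obtain the mobile fraction from R = (final − postbleach)/(prebleach − postbleach), and diffusion from D = 0.224w²/t, with radius w and half-time t. Run replicates, because domains may slow diffusion by only about a sixth.

4. Graph R and D against DMPC content to separate obstruction from disconnection. Level D with R near one is consistent with a single liquid. Reduced D with undiminished R points to obstacles. When both decline, the liquid paths are breaking up.

5. Inspect the coated benchmark for similar features, and see whether those on your mixture vanish on warming and reappear on cooling. Clumped protein could otherwise be mistaken for gel.

6. Run the binding assay with a composition comfortably within the level region, since the model requires homogeneity. Record which support each test used. The effect is inferred from one lipid pair with one linker, and boundaries may shift between surfaces, so repeat the bleaching on a spare sensor where possible.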